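Give rat fat stromal cells the single factor Sox10, and they display O4, a surface marker of the myelin-forming oligodendrocyte lineage, while remaining flat and incompletely converted. Scoring O4 alone therefore overrates reprogramming. A marker earns its reputation among a limited range of cells, and in unfamiliar states it can identify others as well.

**Worked case**

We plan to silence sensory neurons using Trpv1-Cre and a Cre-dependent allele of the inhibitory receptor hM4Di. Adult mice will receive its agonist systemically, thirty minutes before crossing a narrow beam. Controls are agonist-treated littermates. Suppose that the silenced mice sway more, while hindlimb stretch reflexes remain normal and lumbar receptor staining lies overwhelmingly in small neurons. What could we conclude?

Trpv1-Cre is being trusted as O4 was, and the unexamined cell state is the embryonic neuron. Anything recombined then can carry the receptor into adulthood, however late the drug is given. Concluding that pain or temperature fibres steady the trunk could thus award them another population's function.

That population is known from lineage tracing. Embryonic Trpv1 expression marks proprioceptors that innervate back muscles and contact the median motor column. Limb proprioceptors are molecularly distinct, so reassuring legs and lumbar ganglia cannot clear them all. Whether silencing this group causes sway is unknown.

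Since silencing leaves cells alive, look for the receptor itself. Score it among parvalbumin- and Runx3-positive neurons at T6–T9 and L3–L4 separately. With a reporter cross, examine erector spinae endings and VGLUT1 boutons in the median and lateral columns. If back proprioceptors carry the receptor, attribute the sway only to the Trpv1 lineage as a whole.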